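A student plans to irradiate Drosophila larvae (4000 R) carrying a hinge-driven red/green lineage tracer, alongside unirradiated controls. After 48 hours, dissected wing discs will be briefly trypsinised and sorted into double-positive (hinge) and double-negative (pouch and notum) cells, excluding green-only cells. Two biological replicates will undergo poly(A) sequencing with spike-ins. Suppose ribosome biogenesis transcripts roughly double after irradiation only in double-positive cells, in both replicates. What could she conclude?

I first wonder whether the sorted pools mean the same thing with and without irradiation. Radiation can make hinge cells change fate, and lingering red protein could keep some in the double-positive gate. Excluding green-only cells removes the clearest converts, though, and ordinary mixing would shrink a difference between pools. To manufacture a doubling, a contaminant making up a tenth of the pool would need about eleven times the hinge's expression of these broadly expressed genes. That seems unlikely, and both pools share the same trypsin treatment.

Next I ask what else separates irradiated larvae from controls. This dose delays development, so after 48 hours the controls may be closer to pupariation, when growth slows. A disc-wide age effect should appear in the double-negative cells too, and it doesn't. Cancellation needn't be perfect, since regions mature differently and the pouch suffers more death, but age alone would have to produce a twofold change in the hinge and essentially none elsewhere. I consider that a possible contributor, though a less likely explanation than a regional response to damage.

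I also consider the calibration. Spike-ins added per cell would register a general increase in cell size, whereas those added per amount of RNA would not. If ribosome biogenesis genes rise against the other transcripts in the same libraries, neither cell size nor a spike-in error explains them.

She could reasonably conclude that, 48 hours after irradiation, ribosome biogenesis transcripts are about twice as abundant in hinge-marked cells, with no comparable rise in the pooled remainder of the disc. I would report larval stage alongside that result. It would not yet show that these cells make more ribosomes, since poly(A) sequencing doesn't measure rRNA synthesis, or that the response is needed for regeneration. Nucleolar labelling and hinge-specific knockdown would address those questions.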